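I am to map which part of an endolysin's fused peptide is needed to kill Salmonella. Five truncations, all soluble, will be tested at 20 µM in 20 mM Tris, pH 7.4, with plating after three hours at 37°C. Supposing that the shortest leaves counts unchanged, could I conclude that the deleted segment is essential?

I would be holding conditions constant while changing the thing tested, and its requirements might change too. Equal treatment then handicaps some variants. A protein vaccine can similarly look inert beside an mRNA vaccine when both enter mouse muscle, yet work by the abdominal route, possibly because it stays intact there.

My Tris is that shared route. I might call a segment essential when deleting it only shifts where the enzyme works.

Unchanged counts in salt-free Tris at pH 7.4 cannot establish inactivity, since a fusion can fail there and, for unexplained reasons, kill in HEPES or slightly more alkaline Tris. I'll run every construct, including the full-length one, in both buffers at 20 mM, at pH 7.4 and 8.0. Before assigning any function, I'll compare counts with matched storage-buffer controls at 0, 1, 3, 6 and 12 hours.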